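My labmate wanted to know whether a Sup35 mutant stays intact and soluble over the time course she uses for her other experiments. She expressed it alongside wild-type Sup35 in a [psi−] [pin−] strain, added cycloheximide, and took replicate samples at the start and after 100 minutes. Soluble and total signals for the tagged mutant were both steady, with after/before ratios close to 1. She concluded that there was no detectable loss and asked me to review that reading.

Her reading is sound. A steady soluble signal needs more thought in cells carrying a weak prion variant, where aggregates continue to absorb monomer after translation stops and extra release can hide as a missing decline. Her strain is [psi−], however, so it has no Sup35 prion aggregates to absorb or release anything. Comparing her ratios with 1 answers her question, and an Hsp104 inhibition arm is unnecessary. She should report the ratios with their confidence intervals and state that the mutant showed no detectable loss of amount or solubility over 100 minutes.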